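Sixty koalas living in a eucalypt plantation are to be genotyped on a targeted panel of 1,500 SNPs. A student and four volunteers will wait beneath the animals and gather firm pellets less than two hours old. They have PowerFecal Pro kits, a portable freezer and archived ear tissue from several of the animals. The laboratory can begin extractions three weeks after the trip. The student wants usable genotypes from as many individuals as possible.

Question 1. Should the team freeze the pellets whole and shave them in the laboratory?

No. Although host cells sit on the outside, that route can leave around two-thirds of the panel uncalled. Shaking the fresh pellet in lysis buffer before freezing can give call rates near those of tissue, with fewer animals lost to poor genotypes. The likely, though unproven, reason is that washing gathers cells from the entire surface while leaving most plant matter and inhibitors behind.

Question 2. What exactly should happen to each sample?

Prefill a tube, wide enough for the pellet to tumble, with 800 µL of CD1. Add one pellet promptly, cap the tube and shake so that every side is washed but the pellet stays whole. The shaking is essential, as buffer alone achieves little. Take out the pellet and keep the liquid cold until it can be frozen at −20°C, as soon as possible. Transport it frozen.

Within a month, transfer the liquid straight into the kit's first step. Heat it at 65°C for one hour, vortex for seven minutes at maximum speed and complete the extraction. Elute in 100 µL and concentrate to 50 µL.

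Anyone unable to wash can swab the fresh surface, accepting occasional severe failures. They can also store the pellet in ethanol, later removing it, centrifuging the liquid and extracting the sediment.

Question 3. How will the student know that it works?

She should settle shaking time and force beforehand, using pellets from the same animals, and teach everyone one routine. For each sample, she should divide uncalled loci by 1,500, since total DNA yield also counts microbes and food. She should inspect the mean, the worst samples and the fraction passing her threshold, then compare calls with the ear tissue or replicate pellets. The evidence covers only one species, one kit and a humid climate, so old, dry or soft pellets and unfrozen storage would need separate checks.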